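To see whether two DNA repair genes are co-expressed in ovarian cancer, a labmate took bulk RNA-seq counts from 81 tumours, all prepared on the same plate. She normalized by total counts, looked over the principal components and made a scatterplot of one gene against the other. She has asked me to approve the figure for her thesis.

Most people would scale and correlate just as she did. However, many genes' counts are not proportional to library size, so scaling can leave or add trends that fake or mask co-expression, even on one plate with unremarkable principal components. Before approving, I would calculate every normalized gene's Spearman correlation with log library size. About 95% should sit within ±2/√n, here ±0.22. If many more fall outside, or her two genes show clear trends, she should regress each gene on log library size and correlate the residuals, remembering that biology linked to library size is removed too.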